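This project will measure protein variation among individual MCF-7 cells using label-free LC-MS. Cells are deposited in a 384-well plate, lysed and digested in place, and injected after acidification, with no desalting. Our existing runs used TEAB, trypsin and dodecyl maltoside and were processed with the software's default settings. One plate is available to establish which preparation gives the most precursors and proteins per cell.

The primary factor will be dithiothreitol (DTT) in the master mix, without subsequent alkylation. Our present recipe leaves disulfides intact, so adjusting enzymes alone would still miss most cysteine peptides. Other groups have had mixed outcomes, and we will therefore retain a DTT-free control.

Size-matched cells will receive 1 µL of fresh mix with 0, 0.5, 1 or 2 mM DTT. Every mix will contain 100 mM TEAB (pH 8.5), 0.01% dodecyl maltoside and 3 ng/µL trypsin, plus 1.5 ng/µL Lys-C for more complete cleavage. After two sealed hours at 50 °C, wells will immediately receive 3 µL of 0.5% TFA, because a pH near 2 suppresses thiol reoxidation. We will inject from the chilled plate in random order.

All searches will specify unmodified cysteine and exclude fixed carbamidomethylation, match-between-runs and multi-cell references.

We will adopt the smallest dose at which cysteine precursors level off without fewer total identifications or more missed cleavages. If none appear, we will inspect search settings, then DTT freshness. A decline along the queue will prompt checks of pH and waiting time.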